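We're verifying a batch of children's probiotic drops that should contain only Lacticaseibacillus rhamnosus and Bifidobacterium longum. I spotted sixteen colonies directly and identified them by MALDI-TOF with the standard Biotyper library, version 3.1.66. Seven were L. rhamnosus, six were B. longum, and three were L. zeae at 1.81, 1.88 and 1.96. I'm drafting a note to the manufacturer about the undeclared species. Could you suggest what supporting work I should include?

All three L. zeae scores fall between 1.7 and 2.0, which with your preparation and library points to the declared L. rhamnosus. Neither its thirteen reference spectra nor its seven successful matches mean that every colony will be recognized.

Hold the note and run L. rhamnosus PCR on those isolates, choosing primers known not to amplify L. zeae or L. casei. Use both, plus L. paracasei, as negative controls alongside an L. rhamnosus positive. Since this tendency isn't widely validated, back up positives with another assay. If both agree, these colonies match the label.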